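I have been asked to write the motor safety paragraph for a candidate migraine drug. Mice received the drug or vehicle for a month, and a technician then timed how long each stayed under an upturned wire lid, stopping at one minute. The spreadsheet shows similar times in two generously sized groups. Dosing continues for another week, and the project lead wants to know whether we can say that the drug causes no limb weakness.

I can't say that yet, however large the groups. A weak mouse can last the minute by staying still, hooking its hind paws and wrapping its tail around a wire. I'll film a repeat and score those behaviors. I'll also time three 60-second trials on a 3 mm rod above padding, noting who lifts the hindquarters and travels, and counting arrival at a post as success. With so few holds, impaired mice tend to dangle and drop. The evidence comes from one mutant line, so I'll check our times against the footage. Meanwhile, I'll report strength as unresolved.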